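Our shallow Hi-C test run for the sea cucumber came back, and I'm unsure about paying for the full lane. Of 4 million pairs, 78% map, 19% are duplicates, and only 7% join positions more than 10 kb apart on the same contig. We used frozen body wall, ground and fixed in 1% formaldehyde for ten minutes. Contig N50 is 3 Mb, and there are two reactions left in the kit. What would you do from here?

I wouldn't buy the lane for this library. A 19% duplicate rate at only 4 million pairs suggests roughly 10 million distinct molecules, so deeper sequencing would mostly reread them. The 7% long-range fraction is also weak, as I'd hope for 15 to 20% or more with your contigs.

First, run pairtools stats and check that the duplicates aren't mainly optical, which would make complexity better than it looks. Then use one reaction on the likeliest problem:

- Too few accessible nuclei is my bet, because body wall is mostly collagen. Switch to gonad or longitudinal muscle, ideally fresh or from the same animal. If you only have body wall, grind it finely in liquid nitrogen, filter and wash the nuclei, and count them with DAPI against the kit's input range.
- Poor digestion or ligation would show as mostly inward-facing pairs under 1 kb. Wash away mucus, and check aliquots for fragmentation after digestion and an upward shift after ligation.
- Weak crosslinking would give many contacts scattered randomly between contigs. Try 2% formaldehyde for 20 minutes, if the kit allows.

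Test shallowly again, aiming for duplicates below a few percent, before buying about 100 million pairs per gigabase. If that fails, send tissue to a provider experienced with marine invertebrates before spending the last reaction.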